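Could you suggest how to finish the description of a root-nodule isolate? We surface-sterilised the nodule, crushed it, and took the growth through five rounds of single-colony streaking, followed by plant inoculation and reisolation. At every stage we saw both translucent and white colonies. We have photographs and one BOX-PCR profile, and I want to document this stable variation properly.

Disperse a single colony before doing anything else: put it in buffer containing sodium deoxycholate and give it five minutes at your vortexer's top speed. Streaking can leave two organisms attached, and a nodule can house both even when only one nodulates. Their persistence therefore tells you little about whether this is one strain.

The method rests on few cases and has no set detergent concentration. Try several low concentrations plus plain buffer, choosing one that spares both types so that you do not mistake killing for separation.

Then follow the descendants.

1. Spread dilutions and allow at least seven days for slow growers.
2. Pick several colonies per type and see whether each breeds true.
3. Fingerprint three independent cultures per line.
4. Test lines singly on plants, alongside uninoculated controls, and reisolate from any nodules.
5. Identify them by 16S sequencing with MALDI-TOF. Compare fingerprints even if the species names agree.

If you obtain distinct, true-breeding lines, describe two co-isolated strains and repeat earlier measurements. Genetically matched lines that still regenerate both appearances would support dimorphism.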